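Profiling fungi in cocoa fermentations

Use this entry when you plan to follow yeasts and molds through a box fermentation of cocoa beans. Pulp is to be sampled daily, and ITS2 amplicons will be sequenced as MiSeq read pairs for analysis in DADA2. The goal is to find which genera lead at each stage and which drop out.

1. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on all raw files first. This matters most. In ant garden libraries (fITS7/ITS4, MiSeq 2 × 250), Trichoderma and the yeast Meyerozyma develop poor read tails, and ordinary filtering and merging can erase them. Trimming can take Meyerozyma from undetected to most of a sample. The extent of this bias in cocoa is unsettled, so start with the same protection.

2. Strip the primers, since their bases do not come from the sample.

3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then denoise and merge. A fixed cut would ignore ITS2's variable length.

4. Process a few samples with the poorest raw-to-merged retention, and one ordinary sample, without step 1 as well. Genera whose merged counts jump with trimming are those the standard workflow loses.

5. Compare variant lengths between those outputs, because shortened mates may no longer overlap. If long variants disappear, first try milder trimming or concatenation.

6. Use the trimmed counts to decide when a genus leaves the fermentation, since an untrimmed zero may only reflect discarded reads.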